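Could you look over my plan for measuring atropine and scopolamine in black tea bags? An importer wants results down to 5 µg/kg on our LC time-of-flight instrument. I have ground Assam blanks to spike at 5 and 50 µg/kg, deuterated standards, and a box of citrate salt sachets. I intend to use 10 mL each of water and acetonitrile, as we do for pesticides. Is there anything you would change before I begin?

Yes, leave out the water. Expect it to make your peaks markedly smaller, most likely because citrate keeps both alkaloids ionized and they settle into the layer you discard.

Put 2.5 g of tea and your deuterated standards in 20 mL of straight acetonitrile, vortex for a minute, and give it 30 minutes on the shaker. Add about 1.6 g of well-mixed sachet salts, vortex, and centrifuge for five minutes at about 3,600 × g. Clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate. After spinning, evaporate 5 mL under nitrogen at 40 °C, reconstitute in 250 µL of methanol and filter.

This advice has a narrow basis and is not validated for Assam, so run hydrated tubes too, also with 20 mL of acetonitrile. Spike some before extraction and some after, and divide the first raw area by the second. Deuterium-corrected values would mask the loss. Return to soaking only if it wins. Finally, confirm on naturally contaminated tea against acidified aqueous methanol, because spikes may extract more easily.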